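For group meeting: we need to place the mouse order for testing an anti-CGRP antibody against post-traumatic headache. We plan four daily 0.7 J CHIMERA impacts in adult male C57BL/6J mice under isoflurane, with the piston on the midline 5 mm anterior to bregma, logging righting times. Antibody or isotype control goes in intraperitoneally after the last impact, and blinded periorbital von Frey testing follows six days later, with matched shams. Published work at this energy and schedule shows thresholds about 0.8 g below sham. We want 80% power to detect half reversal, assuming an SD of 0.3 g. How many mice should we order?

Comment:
Half reversal of a 0.8 g deficit is 0.4 g, or 1.33 standard deviations, so a two-sided comparison at 5% needs ten mice per group. Crossing injury with treatment makes forty. Before ordering, we should ask whether that 0.8 g describes the injury we would actually deliver.

Repeated isoflurane could affect thresholds, but our shams get it too. An antibody should persist for six days, and its poor brain entry is acceptable because the meninges and trigeminal ganglion are accessible. Using only males narrows our conclusion without upsetting the calculation.

The piston position is harder to pass over. On a mouse, 5 mm anterior to bregma is around the front of the olfactory bulbs and the frontonasal junction, roughly between the eyes. CHIMERA impacts normally land on the top of the skull near bregma. We would be striking thin bone four times, almost exactly where we later press the filaments. Our injured mice could then have bruised skin, damaged local nerves or a fracture at the test site, while the shams would have none. Low thresholds might reflect a sore face, and because CGRP also contributes to local tissue pain, even a successful antibody result would be ambiguous. Hitting that far forward also changes head motion, so matching the published energy and schedule doesn't secure the published effect. Righting times would help us judge concussion severity, but couldn't tell us where the tenderness came from. More mice would fix none of this.

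So we move the impact back over bregma and order 44, giving eleven per group to allow for a loss in each. Before the first session, we confirm the coordinate against the protocol behind the 0.8 g figure, since our 5 mm may be a miscopied piston diameter, and check the contact point with an inked tip on a cadaver. We are confident in the arithmetic, and fairly sure the original position would put the headache interpretation at serious risk.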